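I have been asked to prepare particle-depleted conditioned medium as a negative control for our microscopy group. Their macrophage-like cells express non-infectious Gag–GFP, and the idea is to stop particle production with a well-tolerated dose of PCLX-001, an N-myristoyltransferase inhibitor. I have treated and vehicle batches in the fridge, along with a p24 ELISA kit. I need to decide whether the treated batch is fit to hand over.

A p24 reading includes both free and particle-bound Gag. Blocking myristoylation can roughly triple it while particles vanish, apparently because unassembled Gag escapes in soluble form, so I could wrongly reject a good batch. That size comes from just one line, and I need my own check. I will clear samples at 3,000 g for 10 minutes, pellet them through 20% sucrose at 120,000 g for an hour at 4°C, and blot equal pellet proportions. I will judge depletion by treated over vehicle pelleted Gag, and warn the group that soluble antigen may remain.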